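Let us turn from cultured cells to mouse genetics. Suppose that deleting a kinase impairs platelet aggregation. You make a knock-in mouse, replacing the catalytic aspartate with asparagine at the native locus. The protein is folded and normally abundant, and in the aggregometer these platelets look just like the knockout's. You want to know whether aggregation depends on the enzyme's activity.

Native expression does not guarantee that you removed only catalysis. Think of PKCα, where D463N and D463H are both primed and inactive. The first binds ATP over a thousand times more weakly than normal and behaves differently, while the second imitates or outdoes wild type.

So titrate ATP against several inactive proteins, then knock in a second allele with the most normal binding and regulation. If those platelets aggregate, catalysis is dispensable in that mouse. If they also fail, a catalytic requirement gains support. Experience differs among laboratories, so test this for your own kinase.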